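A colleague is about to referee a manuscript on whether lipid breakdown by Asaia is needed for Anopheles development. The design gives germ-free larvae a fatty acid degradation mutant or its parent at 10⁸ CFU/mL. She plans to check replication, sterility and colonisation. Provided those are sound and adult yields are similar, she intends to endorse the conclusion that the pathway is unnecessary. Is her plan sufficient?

She should also request a comparison near 10³ CFU/mL. In Aedes aegypti, E. coli mutants in this pathway look normal at 10⁸ yet give fewer adults from small inocula, even with normal colonisation. Whether added cells supply compensating metabolites or something else is responsible, the heavy dose misses the defect, and it could in Asaia too.

The authors should plate their inocula, use a low dose at which the parent works, and count bacteria in water and larvae. She should endorse "unnecessary" only if that comparison's confidence interval also excludes a meaningful loss.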